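Population geneticists estimate how much evolution was adaptive by comparing variation within a population with fixed differences. They often exclude very common variants. But where beneficial mutations haul mildly harmful neighbours upward with them, that exclusion hides the hitchhikers, and too much change is credited to adaptation.

Now think of a cell biologist counting cells that have crossed a porous membrane. She stains its underside, but over a long assay some cells have dropped into the well. A treatment that weakens attachment looks inhibitory. One loss is statistical and the other physical, yet both remove cases of a particular kind.

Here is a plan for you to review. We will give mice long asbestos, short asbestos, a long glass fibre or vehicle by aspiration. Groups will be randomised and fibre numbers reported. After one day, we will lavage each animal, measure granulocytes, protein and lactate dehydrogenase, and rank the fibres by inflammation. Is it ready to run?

Ask where those three measurements come from. They all pass through one collection step, and measurements that share a filter can agree while missing the same thing. Our window is the lavage fluid, and our uncounted cells are those in the lung tissue. If the worst fibre leaves the most behind, we may rank it too low.

With long mineral fibres such a reversal can happen, possibly because congested regions return few cells. We don't know how often. Protein and lactate dehydrogenase can miss the damage too.

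So the plan needs another arm. Give every group separate histology mice, with identical doses and timing. Instil their unlavaged lungs with 10% formalin, cut 4 μm sections of every lobe, and score coded slides for infiltrates, early granulomas and thickening. Rank using both readouts, and if your long-fibre control registers only in tissue, distrust the lavage order.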